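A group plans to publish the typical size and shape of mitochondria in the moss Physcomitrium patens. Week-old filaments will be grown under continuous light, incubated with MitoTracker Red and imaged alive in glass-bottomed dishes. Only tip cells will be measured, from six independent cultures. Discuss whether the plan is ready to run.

Model answer. The description is meant to apply to undisturbed cells, yet every cell measured will contain a foreign molecule within the structure of interest. Living structures can respond to such probes while looking healthy, and no comparison among labelled samples will reveal it. For example, a slow calcium sensor expressed strongly in the mouse dentate gyrus makes the neurons it monitors more excitable, and can cause seizures that occasional checks miss.

Here the probe is the dye, and the exposed property is shape. In Arabidopsis, limited evidence shows that MitoTracker Red gives larger, more elongated mitochondria than encoded markers do, and the reason is unproven. For moss this is only a suspicion, but if it holds, all six cultures could agree on an inflated length.

The plan is not ready, because native length should be measured in unstained cells. The group should obtain a line stably expressing a matrix-targeted fluorescent protein and confirm key values with an outer membrane marker. To settle the dye question, they should divide reporter cultures between staining and mock staining, matching solvent, rinses and timing, and measure both in the reporter channel. The dye is acceptable only if the confidence interval across cultures excludes a bias large enough to change their description.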